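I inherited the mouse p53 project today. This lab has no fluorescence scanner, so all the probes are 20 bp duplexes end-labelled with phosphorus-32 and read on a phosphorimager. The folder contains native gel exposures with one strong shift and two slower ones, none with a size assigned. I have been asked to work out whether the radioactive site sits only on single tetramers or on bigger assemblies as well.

Another native gel will not give me masses. I need crosslinked protein on an SDS gel. My instinct says that the counts would all run off, because glutaraldehyde is poor at reacting with duplexes. But lightly fixed p53 keeps short DNA during a cold run, and that should not depend on how I detect the label.

I will bind for 15 minutes at 25°C, treat with fresh 0.025% glutaraldehyde for 20 minutes, and add SDS buffer without boiling. The 4–12% MOPS gel will run at 4°C. Free probe may reach the lower tank, so that buffer goes into radioactive waste.

Then I will align the phosphor image with the protein stain. Counts near 260 kDa would mark a DNA-bearing tetramer, and further rungs every 200–250 kDa would mark its multiples. At roughly 12 kDa apiece, the duplexes will barely move those positions.

I want unfixed, probe-only and binding-defective mutant controls. With only one label, competition needs separate lanes with unlabelled duplexes. I cannot claim covalent attachment or affinities, since both the mechanism and the extent of retention are unknown.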